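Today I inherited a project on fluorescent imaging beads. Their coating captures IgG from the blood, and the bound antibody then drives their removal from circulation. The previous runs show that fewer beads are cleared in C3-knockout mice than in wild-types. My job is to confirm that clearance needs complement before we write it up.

These beads pick up each mouse's own antibodies, so the knockouts may simply be giving them a less effective coat. Matching total IgG would miss a difference in subclasses. I will give both genotypes the same batch of polyclonal IgG before injecting beads, keep unsupplemented groups alongside, and compare the fraction cleared. If the gap closes, C3 is not required when suitable IgG is present, although a small contribution could be hidden. If it persists, a direct role is more believable. Until then, I can only report lower clearance in this strain.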